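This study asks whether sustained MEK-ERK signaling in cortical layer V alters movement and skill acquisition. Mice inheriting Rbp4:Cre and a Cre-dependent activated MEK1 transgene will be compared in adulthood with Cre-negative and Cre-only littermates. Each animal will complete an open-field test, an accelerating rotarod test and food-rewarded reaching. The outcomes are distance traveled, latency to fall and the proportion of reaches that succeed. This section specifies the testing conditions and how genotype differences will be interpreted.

Standard practice would ration food and read reduced distance as a cortical deficit, overlooking this driver's recombination in liver. Only the mutants develop liver enlargement, and mild rationing can be fatal to them.

All groups will therefore feed freely apart from a 2-4 hour fast, piloted at two hours, preceding one 5-minute reaching session daily. Condition will be checked every day.

Reduced distance will be reported beside rotarod results as lower spontaneous activity, with liver pathology a possible but unproven contributor. Attribution to layer V will require a brain-restricted experiment.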